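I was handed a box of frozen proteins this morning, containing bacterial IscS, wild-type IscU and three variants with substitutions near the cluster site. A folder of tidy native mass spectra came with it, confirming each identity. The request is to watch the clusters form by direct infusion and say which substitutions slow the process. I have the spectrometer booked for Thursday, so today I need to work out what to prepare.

Whatever carries these proteins into the source must also let IscS work for half an hour. I would normally reach for ammonium acetate, but it inhibits assembly, and tidy spectra say nothing about turnover. If sulfur arrives too slowly, I might see four matching curves and miss a real defect. I cannot simply compensate with enzyme, because going much beyond one IscS per fifty IscU buries the product among +32 Da sulfur adducts.

So I will make 200 mM ammonium formate at pH 8.0, deoxygenate it, and exchange all five proteins with oxygen below 2 ppm. The scaffolds also need equally thorough zinc removal, or blocked iron sites could pass for a mutational effect.

My mixture will be 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, triggered with 0.2 µM IscS. That keeps IscU under 15 µM, a sensible precaution until I know how readily our nebulizer blocks.

Formate will still hold the reaction back somewhat, and I need to know how far before Thursday. Wednesday therefore goes to anaerobic readings at 456 nm, with every scaffold in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. I will calculate ε = A/(IscU concentration × path length) and divide each early formate slope by its Tris partner. If the variants swap places between buffers, I cannot treat the MS ranking as general.

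On the day, I will infuse each new mixture as soon as the enzyme is in, log the dead time and record for 25–30 minutes. The fraction of IscU signal carrying a cluster should rise in step with Wednesday's formate curves.

I am looking for an extra 174–176 Da. To confirm it is [2Fe-2S], I need iron-57 and sulfur-34 cysteine, which should add about 2 and 4 Da respectively. I will not count sulfur adducts as product, since they need no iron. My report will compare variants within formate and leave rates in cells open.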